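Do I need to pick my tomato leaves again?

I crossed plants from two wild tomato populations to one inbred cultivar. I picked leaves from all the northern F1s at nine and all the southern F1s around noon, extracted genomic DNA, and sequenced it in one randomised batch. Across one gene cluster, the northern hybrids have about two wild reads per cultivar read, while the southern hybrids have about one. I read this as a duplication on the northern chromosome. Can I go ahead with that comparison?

**Best answer:** Yes, go ahead with the leaves you have.

A schedule like yours causes trouble when the reads come from RNA. The two alleles may be transcribed differently as light, temperature and the clock advance, so populations picked one after another can differ in ratio through timing alone. That kind of experiment needs alternating collection and order in the model.

You sequenced genomic DNA, though. The inherited number of wild copies per cultivar copy is the same at noon as at nine, so picking time has no route to your result and needs no correction.

Carry on with the ordinary copy number analysis. Choose SNPs that distinguish the parents, remove reads with mapping bias, and count each read once. Calculate log2(wild/cultivar) across the cluster for each plant, then compare populations using independent families as replicates. One extra wild copy predicts a value near one, with flanking regions near zero. Normalised total depth should also rise by about half. Reads spanning a new junction would help confirm the duplication and show where the extra copy lies.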